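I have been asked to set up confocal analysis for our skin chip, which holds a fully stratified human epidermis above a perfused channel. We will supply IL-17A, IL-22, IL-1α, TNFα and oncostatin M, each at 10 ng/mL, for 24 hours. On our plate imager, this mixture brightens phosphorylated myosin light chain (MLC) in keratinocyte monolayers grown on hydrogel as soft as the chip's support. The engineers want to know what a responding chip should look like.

The usual approach would be to reuse the plate's rule that brighter means responding, but that would reject chips that work. These cytokines raise phospho-MLC in monolayers even on soft gels, yet can lower it in stratified epidermis within a day. Monolayer cells pull on matrix adhesions, which inflammation enlarges, while suprabasal cells rely on junctions, which it weakens. That explanation is unproven, but matching stiffness does not close the gap.

First I will map untreated chips. Phospho-Ser19 MLC should be cytoplasmic and strongest basally, and phospho-Thr18/Ser19 MLC should outline spinous and granular cells. Since treatment impairs both junctions and differentiation, my prediction is that both stains dim and the outlines break.

I will measure background-subtracted mean intensity through the epidermis, then inspect each layer and its border continuity at comparable imaging depths. Treated chips get divided by control chips, and treated wells by control wells. Independent pilot chips must supply the effect size.

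Next come E-cadherin and β-catenin for junctions and keratin 10 for differentiation. I need protein stains, since junctional transcripts may stay flat, and a 48-hour set, when protein loss is clearer.

YAP gets its own score, mean nuclear intensity over adjacent cytoplasmic intensity after background subtraction. It should rise in both formats, so it cannot report on myosin.

To separate junction and motor effects, I will compare blebbistatin and Y-27632, which themselves disrupt monolayer junctions and raise nuclear YAP, with 20 μM KD025. This ROCK2 inhibitor can protect junctions and limit nuclear YAP with little change in tissue diphosphorylated MLC, though it may act off target.

Before calling a dim chip a delivery failure, I will check IL-8 induction and confirm that parallel monolayers brighten. The evidence for the decrease comes mainly from staining one cell line, so our pilot must confirm it, and I will make no claims about force.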